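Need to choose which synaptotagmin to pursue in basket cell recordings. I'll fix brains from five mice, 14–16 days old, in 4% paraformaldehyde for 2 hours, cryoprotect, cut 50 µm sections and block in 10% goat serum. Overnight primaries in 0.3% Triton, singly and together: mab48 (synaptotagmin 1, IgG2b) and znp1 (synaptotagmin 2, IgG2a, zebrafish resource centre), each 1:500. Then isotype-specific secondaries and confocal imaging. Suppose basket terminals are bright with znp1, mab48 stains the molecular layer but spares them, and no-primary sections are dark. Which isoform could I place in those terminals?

If this assignment later proved wrong, the likeliest blind spot would be what the primary antibody binds, since dark no-primary sections only exclude secondary background, endogenous mouse IgG and autofluorescence. Could znp1, raised against zebrafish material, be seeing something else in mouse? The obvious candidate is synaptotagmin 1, but then it should also light up the mab48-positive terminals throughout the molecular layer, and the basket terminals should stain with mab48. Your pattern argues against that. An unrelated target would have to be abundant and concentrated in precisely these terminals. Because znp1 is an established marker of mouse synaptotagmin 2, and that isoform is characteristic of fast inhibitory synapses, this is unlikely.

The other possibility is that synaptotagmin 1 is present but hidden. Staining of the adjacent molecular layer shows that the mab48 epitope survives your mild fixation, and bright znp1 shows that antibodies reach the basket terminals. The single-primary sections cover competition between antibodies and cross-recognition by the secondaries. A small amount of synaptotagmin 1 could still fall below detection, but selective masking of a large amount is implausible.

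You could place synaptotagmin 2 in the basket terminals at 14–16 days, and it is the isoform to pursue in your recordings. Describe synaptotagmin 1 as undetected there under these conditions, with its molecular layer signal consistent with excitatory terminals. The staining establishes location, and the recordings will show how much of release depends on synaptotagmin 2.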